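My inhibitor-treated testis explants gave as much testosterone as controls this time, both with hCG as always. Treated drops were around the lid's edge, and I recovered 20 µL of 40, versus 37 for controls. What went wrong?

Your treated drops almost certainly evaporated, concentrating the testosterone and hiding the inhibition. If the concentrations were equal, 20 µL versus 37 µL means the treated explants released about 54% as much as controls, so the inhibitor probably worked.

Recalculate each drop as concentration times recovered volume, but treat the result as provisional. Salts and inhibitor also became nearly twice as concentrated, so osmotic stress could account for some of the fall. Check the lid for smears too, since liquid lost by spreading or running off would invalidate that correction.

For the repeat, put plenty of sterile PBS in the dish bottom (about 10 mL for a 100 mm dish), keep explants central, and surround them with a ring of medium-only drops. Intermix treated and control positions, fill the incubator's water pan, and keep dishes away from the door and fan. Collect into preweighed tubes to get each volume, aiming for at least 35 µL in both groups.

Before using more tissue, run a lid of blank drops for your usual interval and compare edge with centre. If even the central drops shrink, put the dish inside a loosely covered humid box. If volumes match next time and testosterone still doesn't fall, make fresh inhibitor stock and run 1 µM ketoconazole alongside as a positive control (10 µM can disrupt fetal testis cords). In human fetal explants, hCG can mask ketoconazole's effect. This varies between labs, so if that's your tissue, check by running that test with and without hCG.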